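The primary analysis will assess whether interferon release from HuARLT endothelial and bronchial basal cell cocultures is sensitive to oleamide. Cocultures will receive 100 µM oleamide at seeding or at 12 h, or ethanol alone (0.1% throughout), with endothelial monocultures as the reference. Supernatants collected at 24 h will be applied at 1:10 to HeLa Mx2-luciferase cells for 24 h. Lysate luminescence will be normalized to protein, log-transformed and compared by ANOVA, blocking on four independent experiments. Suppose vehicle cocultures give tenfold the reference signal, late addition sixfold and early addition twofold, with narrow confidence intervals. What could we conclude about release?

Let's start with what the reporter assumes. It works cleanly for interferon in ordinary medium, provided nothing else in the sample changes the cells' response. Our samples bring along up to 10 µM oleamide after dilution. Could that suppress the reporter? Both treated groups received the same dose, and the late addition has had less time to be metabolized, so it should carry over at least as much. Yet it gives sixfold against twofold. Even if we blame carryover for the whole drop from ten to six, it cannot explain the further drop to two. Adding oleamide to vehicle supernatant at harvest would measure any contribution.

We also rely on comparable producer cultures, since normalizing to HeLa protein says nothing about them. Oleamide at seeding could impair attachment or survival. However, the signal above reference falls from nine units to one, so cell loss alone would need to be substantial and should be obvious under the microscope. Nothing given suggests that. Late addition leaves five units, about what we would expect if release accumulated steadily and was largely stopped halfway through.

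We can conclude that release of interferon activity by these cocultures is sensitive to oleamide, with greater suppression when it is present from seeding. Reporter signal falls by about 80% with early addition and 40% with late addition, though converting those figures to interferon amounts requires a standard curve. The pattern does not establish a special early window, because exposure duration also differs, or prove that gap junctions are the target.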